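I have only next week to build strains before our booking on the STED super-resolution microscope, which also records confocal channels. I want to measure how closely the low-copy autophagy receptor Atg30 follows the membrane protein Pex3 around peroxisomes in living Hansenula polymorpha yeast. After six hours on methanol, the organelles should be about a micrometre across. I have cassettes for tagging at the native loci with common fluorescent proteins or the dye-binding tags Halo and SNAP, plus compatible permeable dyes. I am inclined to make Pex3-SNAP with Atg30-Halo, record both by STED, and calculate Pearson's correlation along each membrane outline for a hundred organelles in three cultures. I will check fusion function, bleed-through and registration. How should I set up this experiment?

A peroxisome one micrometre across has an outline about three micrometres long. That gives roughly fifty independent segments at 60 nm STED resolution and twelve at confocal resolution, so even confocal can show whether the proteins share broad patches.

Can Atg30 supply enough light for fifty? Suppose there are a hundred copies per organelle, a third in the section and half of those labelled. At perhaps five detected photons each under depletion, that is under two counts per segment. With similar background and real variation of 50 percent, counting noise has about five times the variance of the pattern. A true correlation of 0.8 would then read near 0.3. These are guesses, but a hundred organelles would only make that underestimate more precise. Confocal pools four times the membrane and collects several times more light per molecule, giving perhaps 25 counts per segment and far less attenuation.

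Labelling is another uncertainty. Yeast walls and efflux pumps limit dye accumulation, and SNAP often labels less well than Halo. Giving Halo to the scarce protein is sensible, but weak Pex3-SNAP staining could leave no usable outline, with no time to rebuild. A fluorescent protein avoids dye delivery altogether.

Movement seems less serious. Alternating channels line by line separates them by milliseconds, during which an organelle drifting 100 nm per second moves about a nanometre. Fusion function, bleed-through and registration are already being checked.

My plan is to build your strain but calculate the main correlation from confocal images of both channels, taken first, adding STED afterwards for Pex3's finer structure. I think there is a considerable risk that dual STED would mistake dimness for weak association, though I cannot be sure without real counts. As precautions, build Pex3-Halo with Atg30 fused to a bright green protein in parallel next week, and record duplicate frames so each channel's agreement with itself gives a noise ceiling. Report the result per culture, as association at roughly 250 nm.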